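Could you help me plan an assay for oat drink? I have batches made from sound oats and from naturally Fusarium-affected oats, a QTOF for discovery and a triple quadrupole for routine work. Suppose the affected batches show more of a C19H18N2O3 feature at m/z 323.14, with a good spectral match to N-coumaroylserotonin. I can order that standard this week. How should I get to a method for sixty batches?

Normally you would take transitions from the standard, but those can miss an isomer. In small-scale lager from barley heavily inoculated with Fusarium culmorum, such a feature elutes apart from N-coumaroylserotonin and gives m/z 131.05 instead of 147.04. That may not carry over to oats, so record MS/MS of your extract with and without added standard, comparing retention and this acyl ion. If both match, use the standard. If the native peak separates and gives 131.05, drop the name and try 323.1 → 131.05, checking sensitivity and selectivity on sound and affected batches before you run all sixty.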